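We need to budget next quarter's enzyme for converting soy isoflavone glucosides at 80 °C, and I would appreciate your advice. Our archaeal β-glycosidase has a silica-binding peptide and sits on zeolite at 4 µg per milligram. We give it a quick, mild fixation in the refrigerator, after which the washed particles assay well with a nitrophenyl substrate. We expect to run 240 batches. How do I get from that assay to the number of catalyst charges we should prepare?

Your budget depends on how long a charge lasts, so first make sure the enzyme is permanently held. If mild means about 0.5% glutaraldehyde, perhaps half of it can still come off. Your assay would miss that, because the peptide clings through ordinary washing. Zeolite supplies no amines, so the crosslinker has to join neighboring proteins, and cold and sparse loading probably slow this down. Plan on 10%.

Start with fresh 5 mg portions bearing 20 µg of enzyme, washed in 50 mM phosphate, pH 6. Leave one uncrosslinked. For the others, calculate the 25% stock as 100 µL × 10 ÷ 25, and add those 40 µL with 60 µL of buffer. Keep them turning for 1.5 hours at 4 °C, then rinse in three 500 µL changes of buffer.

Before costing anything, soak a sample of each in 1 M betaine, pH 6, for five minutes at room temperature, three times over. The uncrosslinked one should lose its enzyme. Measure activity before the challenge, in the eluates and on the remaining particles. Enzyme in the eluates tells you to crosslink further. Activity missing from the overall balance points instead to inactivation or hindered substrate access, which is plausible because strong treatment makes the powder clump.

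Now cycle the particles with your actual soy feed, and count how many batches meet your conversion target. Divide 240 by that count and round up to get the number of charges, then multiply by enzyme per charge. Do not assume that retained enzyme stays fully active, since losing around half over a dozen short, hot cycles would be unsurprising. Cycle the uncrosslinked portion too, as it could be competitive if you replace charges early.

Experience with 10% is limited, and its advantage over weaker doses in reuse is unmeasured. If you can spare protein, screen from 0.5% to 10%, and base the budget on the smallest concentration that blocks elution while maintaining activity.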